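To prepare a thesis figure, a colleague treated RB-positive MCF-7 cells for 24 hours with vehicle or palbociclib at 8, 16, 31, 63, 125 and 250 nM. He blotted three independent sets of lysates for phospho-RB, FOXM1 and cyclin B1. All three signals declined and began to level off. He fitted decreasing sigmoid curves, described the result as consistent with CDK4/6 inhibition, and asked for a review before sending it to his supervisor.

The analysis is appropriate. With these markers, a reviewer should consider whether the highest dose could change the phase in which cells stop. An inhibitor that reaches CDK1 or CDK2 can hold cells in G2/M, where FOXM1 and cyclin B1 are abundant, so bands may regain strength although growth remains blocked. This is thought to happen with some nominally selective compounds at micromolar concentrations, and a strictly decreasing fit would conceal it.

Here the highest dose is 250 nM palbociclib. This drug inhibits CDK4 and CDK6 at around 10 nM in enzyme assays and needs micromolar concentrations or more to inhibit CDK1 or CDK2 directly. His whole series therefore lies within its selective range. A decline toward a plateau is the expected shape, and the accompanying loss of RB phosphorylation supports his reading.

He should keep all six doses and the sigmoid fits, show the individual replicates, and give confidence intervals for the midpoints. This claim calls for neither a biphasic model nor extra off-target controls. The figure can go to his supervisor.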